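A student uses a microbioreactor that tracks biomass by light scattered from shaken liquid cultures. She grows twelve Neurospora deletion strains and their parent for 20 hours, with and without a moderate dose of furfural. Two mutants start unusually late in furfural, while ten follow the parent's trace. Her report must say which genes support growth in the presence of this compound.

Question 1. What is the usual way to pick hits, and where does it fail?

Most people keep only strains with abnormal traces. However, early light scattering, like optical density, reports initial submerged growth. It may overlook a strain whose hyphae extend poorly on furfural agar.

Question 2. What should she do next?

She should test all twelve in liquid and on agar, at moderate and strong doses calibrated on the parent in each format. She needs equal inocula, one carbon source, untreated controls and three independent replicates. She should separately score germination at four and six hours, lag, liquid endpoint inhibition, and radial extension over several days once growth starts.

Question 3. Suppose one of the ten retains a quarter of its untreated extension rate, while the parent retains half. Does it count?

Its relative score is 0.25/0.50 = 0.5. If that reproducibly falls below parental variation, she keeps it and confirms by complementation on agar. Such disagreements are sparsely documented, so only her own comparison can show what this instrument misses.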